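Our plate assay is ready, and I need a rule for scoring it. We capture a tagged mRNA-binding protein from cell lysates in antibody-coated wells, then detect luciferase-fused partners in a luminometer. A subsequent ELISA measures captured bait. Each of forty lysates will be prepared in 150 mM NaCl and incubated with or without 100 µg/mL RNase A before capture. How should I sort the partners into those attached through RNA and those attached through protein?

Expand the layout first. At 150 mM NaCl, densely packed mRNA-protein particles can escape digestion, so an RNA-tethered partner may keep its full luminescence.

Run treated and untreated samples at 450 and 600 mM too, adding the salt before the enzyme. Normalize luminescence to bait, then calculate treated/untreated within each salt concentration. Score reproducible RNase-induced loss as RNA bridging, even if it appears only at high salt. Ratios near one throughout suggest protein-mediated attachment. Where salt alone erases the signal, withhold the score and test an intermediate concentration.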